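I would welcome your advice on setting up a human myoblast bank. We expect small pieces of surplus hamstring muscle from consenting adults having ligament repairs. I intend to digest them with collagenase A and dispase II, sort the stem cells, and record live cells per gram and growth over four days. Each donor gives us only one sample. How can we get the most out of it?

Split your first several samples at harvest, isolating half with 10 µM SB202190 plus 2.5 µM SP600125 and half with matched DMSO. Maintain those doses from digestion through sorting, using one-tenth for collection and washes. Match digestion and gates.

In adult mouse muscle, dissociation activates p38 and JNK, and leaving out these inhibitors costs yield, survival and growth. The kinases probably rouse the cells too early and make them less likely to survive, but the drugs may have other helpful targets. That uncertainty changes just one thing at the bench, which is that you should buy these exact compounds.

Human yield may improve with the overall protocol, but the drugs' own share and any functional gain are unsettled. So compare live cells per gram, plate equal numbers without drugs, and count dead cells at 48 hours and all cells on day 4. This tests benefit without revealing its cause.

If you see no advantage, measure phospho-HSP27 and phospho-c-JUN in cells fixed 40 minutes into digestion. Drop the drugs if they lower both, and otherwise retry with fresh stocks. If they help consistently, use them for the bank.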